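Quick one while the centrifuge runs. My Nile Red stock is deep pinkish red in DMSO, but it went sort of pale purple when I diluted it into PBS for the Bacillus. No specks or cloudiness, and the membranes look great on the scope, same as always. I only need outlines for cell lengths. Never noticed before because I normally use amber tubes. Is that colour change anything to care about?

No, that's normal, so carry on. Nile Red is solvatochromic, meaning its colour depends on the polarity of its surroundings. Going from DMSO into PBS shifts its absorption to longer wavelengths, so it looks purple, and the dilution makes it pale. It will have been doing the same in your amber tubes all along.

The dye barely fluoresces in water and lights up once it enters the membranes, so your usual crisp outlines are the check that matters, and your lengths won't be affected. Just make the PBS dilution fresh each session, since the dye gradually aggregates and sticks to plastic in buffer.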